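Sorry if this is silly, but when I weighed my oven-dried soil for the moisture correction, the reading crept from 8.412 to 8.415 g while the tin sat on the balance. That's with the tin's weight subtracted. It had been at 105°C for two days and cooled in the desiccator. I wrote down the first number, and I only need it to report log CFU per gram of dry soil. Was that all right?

Yes, that was fine, and the first number was the right one to record. Oven-dried soil starts taking up moisture from the air as soon as it leaves the desiccator, which explains the creep. The 3 mg difference is about 0.04% of the weight, or less than 0.0002 log units in your result, far below ordinary plating variation.

Keep doing the same, taking tins out one at a time and recording the first settled reading.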